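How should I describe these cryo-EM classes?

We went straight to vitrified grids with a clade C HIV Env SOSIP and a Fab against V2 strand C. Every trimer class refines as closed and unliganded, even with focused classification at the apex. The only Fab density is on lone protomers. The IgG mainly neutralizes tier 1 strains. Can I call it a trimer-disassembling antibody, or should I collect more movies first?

Closed Env hides some V2 surfaces behind neighboring protomers, so a Fab can appear only on free protomers without having broken anything. That holds in ice as in stain, and more movies are unlikely to help. Your Fab may bind the occluded-open trimer, which is splayed but still assembled.

See whether neutralization improves without the apex-stabilizing N156 glycan, and whether your Fab-protomer map clashes with closed but not occluded-open models. If so, put N156Q into your otherwise stabilized SOSIP. That can make intact complexes easy to find.

Some N156 mutants lose PGT145 binding and are more often non-native, so test binding before using that column. The fallback is 2G12, if it binds. Follow either with size exclusion and verify intact trimers by EM.

Then screen in stain. Incubate 10 µg trimer with 36 µg Fab in 100 µL overnight at 22°C, dilute, fix for five minutes in 0.08% glutaraldehyde, quench with Tris and concentrate. Include parent-plus-Fab and mutant-only controls. Support for this approach is thin, and you may need another strain.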